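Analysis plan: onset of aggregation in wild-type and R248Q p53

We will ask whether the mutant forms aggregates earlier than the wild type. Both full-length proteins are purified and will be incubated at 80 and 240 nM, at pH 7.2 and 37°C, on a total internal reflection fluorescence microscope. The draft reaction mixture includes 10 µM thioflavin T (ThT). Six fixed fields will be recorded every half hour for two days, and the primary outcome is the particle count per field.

At 80 nM protein, the draft puts a 125-fold dye excess beside assembling p53. Because 10 µM ThT can suppress aggregation, we will start both variants at 1 µM, which still reveals single particles. No safe ceiling is established, so we will first grow the most dilute measurably aggregating sample in 0, 0.5, 1, 5 and 10 µM ThT. We will equalize dye at the endpoint, so staining cannot mask inhibition, and compare counts, areas and intensities. The main comparison will use the lowest concentration that permits live detection and reproduces dye-free growth.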